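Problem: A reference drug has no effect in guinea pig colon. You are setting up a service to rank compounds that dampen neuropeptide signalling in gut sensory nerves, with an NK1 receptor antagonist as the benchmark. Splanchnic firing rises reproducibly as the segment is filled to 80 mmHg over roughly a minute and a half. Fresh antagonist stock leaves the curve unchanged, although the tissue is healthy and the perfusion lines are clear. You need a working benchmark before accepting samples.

Likely cause: The distension may release too little substance P. In mouse colon, short ramps drive firing that is insensitive to NK1 blockade, whereas prolonged, high-pressure filling brings in a sensitive portion of about one third. Change the stimulus first.

1. Add atropine and nifedipine at 10 µM each to stop contractions.
2. In pilot tissue, time a fill from 0 to 120 mmHg at 1 mL/h. Aim for about 10 minutes. A larger colon will probably need a faster flow, so adjust the rate and then fix it.
3. In each fresh preparation, run two ramps from 0 to 40 mmHg at that rate and check that they agree. The low ceiling should limit peptide release before dosing.
4. Pretreat separate preparations with vehicle, test compound or 10 µM aprepitant, and keep the treatment flowing.
5. Deliver one slow ramp to 120 mmHg. This is the essential change.
6. Convert each reading to 100 × (firing − resting firing) / (peak increase during the second reference ramp). Values well above 100% are expected.
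7. Compare the pressure-response curves and their areas, and check that treatment has not altered compliance.
8. Accept a negative result only if aprepitant reduced firing. Otherwise, you have not shown that substance P was recruited.

Test any hits separately on short ramps. Activity on both kinds points towards transduction or excitability, while activity confined to slow ramps fits a peptide mechanism. For further support, check whether a hit prevents a TRPA1 agonist from enhancing the short-ramp response. To separate reduced release from receptor blockade, assay bath substance P with thiorphan and captopril present at 10 µM each.

This remedy has slender support, drawn from mice, so step 8 is your check that it transfers. Release is inferred from drug effects, other peptides remain untested, and 120 mmHg is beyond the physiological range.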